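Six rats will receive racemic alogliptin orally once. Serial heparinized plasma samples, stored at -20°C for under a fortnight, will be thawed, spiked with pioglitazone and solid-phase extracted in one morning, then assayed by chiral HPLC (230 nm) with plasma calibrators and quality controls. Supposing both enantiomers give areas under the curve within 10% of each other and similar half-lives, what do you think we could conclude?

Each rat receives equal amounts of both enantiomers, and both are measured in the same sample against the same internal standard. Differences in dosing, sampling and extraction therefore largely cancel.

Could degradation in the freezer or on the bench distort the comparison? To conceal a real difference, it would have to remove a substantial share of the more abundant enantiomer selectively. Ordinary chemical breakdown affects both equally, and plasma enzymes, which could distinguish them, have little opportunity with a fairly stable, sparingly metabolized drug kept frozen for under two weeks and processed in one morning. Storage loss is not a credible explanation for the match.

Similar areas under the curve from equal doses imply similar apparent oral clearance, and similar half-lives indicate comparable terminal elimination. Reporting the within-rat R/S ratios with a confidence interval will show how small a difference six animals can exclude.

You could conclude that the two enantiomers show no substantial stereoselectivity in overall exposure or elimination in rats after a single oral dose of the racemate at this level.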